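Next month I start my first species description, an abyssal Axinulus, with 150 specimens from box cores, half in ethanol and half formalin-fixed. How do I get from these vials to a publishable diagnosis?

Build the diagnosis by comparison, looking for the shortest combination of characters that separates your species from every similar one.

1. Gather original descriptions and type images for Axinulus and similar small thyasirids, including Mendicula and Adontorhina. Request loans now, as they can take months. Include larger thyasirids from deep-digging trawls nearby. Your species may well be minute, but cores can miss sparse or deeply buried large individuals.
2. Sort into morphotypes, keeping stations and preservatives separate, since mixed species are common. Link size classes by prodissoconch or DNA. Transfer formalin material through a rinse into 70 to 80% ethanol before the shells etch.
3. Photograph and measure about 30 across the size range for length, height and inflation. Plot proportions against length, since shape can keep changing after maturity and mislead generic placement.
4. Examine five to ten by SEM for hinge, ligament, sculpture and prodissoconch. Record any ferruginous coating before cleaning.
5. Dissect or section five to ten formalin specimens for demibranch number, foot, adductors, lateral pouches and gonads. Stained micro-CT helps if they are too small.
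6. Sequence five to ten photographed ethanol specimens for COI, 18S and 28S, keeping the valves. COI can be troublesome, and sound morphology is publishable without it.
7. Choose an intact adult holotype and paratypes from both preservatives, and obtain museum numbers.
8. Write the diagnosis, description and comparisons, following a recent thyasirid paper in your target journal. Give size as "to X mm in the material examined, ripe at Y mm". Without deep, large-volume samples, add that full-grown size and form remain unconfirmed. State the type locality and repository, and register the work in ZooBank before publication.

Set aside your best shells at the outset, and practise opening damaged ones.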